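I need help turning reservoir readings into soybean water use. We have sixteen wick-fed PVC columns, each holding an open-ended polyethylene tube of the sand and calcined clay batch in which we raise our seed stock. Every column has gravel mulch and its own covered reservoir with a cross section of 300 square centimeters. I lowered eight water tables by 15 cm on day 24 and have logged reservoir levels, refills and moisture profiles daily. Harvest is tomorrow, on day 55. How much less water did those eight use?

Most people would multiply the fall in reservoir level by its area and compare the groups, and that is right here. The comparison would be questionable if the mix sat directly against PVC, where even well-watered soybean can grow stunted and shallow-rooted, or if the clay had never supported plants to maturity. Your plants are inside polyethylene, in a batch that already carries crops to seed, so go ahead.

1. Work out each reservoir's daily fall in centimeters. On refill days, add the fall before refilling to the fall afterward.

2. Multiply each fall by 300 square centimeters to get milliliters. A fall of 1 cm represents 300 mL.

3. Leave out roughly days 24 to 28. While the mix adjusts to a new water table, its stored water changes, so the reservoir does not track plant uptake. Drop the same days from the controls to keep the periods matched.

4. Plot the moisture profiles for the remaining days. If they hold steady, the water entering each column matches the water leaving it. Flag any intervals with substantial drift.

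5. Sum the retained daily volumes through harvest, giving one total per column. You have eight replicates per treatment, however many daily readings you took.

6. After cutting the shoots tomorrow, leave the system running and keep reading the reservoirs for a few days. Loss should be negligible. If it continues, look for leaks or evaporation before attributing that column's total to its plant.

7. Average the totals within each group. Calculate the percentage reduction as 100 × (control mean − lowered mean)/control mean.

8. Report both means, the percentage, and the difference in liters with a Welch confidence interval. If you arranged the columns in blocks, use a model that includes block instead.

State the dates covered, and describe the result as the reduction in water use caused by lowering the water table 15 cm.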